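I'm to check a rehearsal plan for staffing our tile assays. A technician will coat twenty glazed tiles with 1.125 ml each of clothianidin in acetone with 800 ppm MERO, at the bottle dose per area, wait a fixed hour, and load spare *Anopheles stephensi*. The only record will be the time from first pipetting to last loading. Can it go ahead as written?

This takes an adjuvant-dependent mixture out of the format it was designed for, where equal coverage may no longer mean equal effect. Insecticides needing MERO can be about 10 to 200 times less active on tiles, though why is unknown. For a resistance test, I'd have to settle MERO near 2000 ppm and recalibrate widely, or susceptible insects would pass as resistant.

That weakness will very likely be present here, but it can mislead only if someone interprets survival. We are recording minutes of work, and the clock stops when the last mosquitoes go in. Pipetting, waiting and loading take just as long whether they later live or die. I'll approve the rehearsal with the recipe unchanged.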